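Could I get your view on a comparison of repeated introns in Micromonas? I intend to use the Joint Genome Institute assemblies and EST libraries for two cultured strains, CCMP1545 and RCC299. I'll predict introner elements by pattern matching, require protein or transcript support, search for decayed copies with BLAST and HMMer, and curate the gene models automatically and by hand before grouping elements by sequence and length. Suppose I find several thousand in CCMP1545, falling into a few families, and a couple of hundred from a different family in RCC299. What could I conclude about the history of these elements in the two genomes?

The natural reading is that different introner families expanded separately after the two lineages split, with far more copies accumulating in CCMP1545. Many similar copies in unrelated genes point to spread within a genome, since ordinary introns inherited from a distant ancestor would have lost that resemblance.

Unequal detection could undo this if thinner EST coverage or patterns tuned to CCMP1545 hid elements in RCC299. However, both assemblies are essentially complete, protein support reduces reliance on ESTs, and your BLAST and HMMer searches should recover divergent relatives. Missing thousands of recognizable copies is implausible. Wholesale loss from RCC299 is also a poor explanation, because it would require removing thousands of shared elements without leaving detectable remnants.

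So the reading holds: you could infer separate, lineage-specific expansions, with a much larger surviving one in CCMP1545. Empty sites in orthologous genes would further support individual gains, and divergence within families would roughly order the bursts. That history stands whether or not the families ultimately descend from one ancient element.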